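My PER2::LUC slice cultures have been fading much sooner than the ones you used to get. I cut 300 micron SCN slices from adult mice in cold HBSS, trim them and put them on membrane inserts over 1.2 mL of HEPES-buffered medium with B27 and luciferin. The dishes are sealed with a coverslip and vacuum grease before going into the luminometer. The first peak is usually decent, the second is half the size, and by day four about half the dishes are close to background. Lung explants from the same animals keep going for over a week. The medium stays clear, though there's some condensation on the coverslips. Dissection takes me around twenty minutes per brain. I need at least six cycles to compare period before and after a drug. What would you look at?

My best bet is that the SCN is being damaged during dissection. Twenty minutes is long for adult brain, and the healthy lung argues against problems with the luciferin or luminometer.

First, give a few faded slices fresh medium with 10 µM forskolin. A strong return of rhythm suggests desynchrony or a medium problem, while continued background suggests dead or missing SCN. Then work through these in order.

1. Aim for under ten minutes from decapitation to insert. Do one brain at a time, keep the HBSS ice cold, and cut the optic nerves before lifting the brain, because pulling tears the SCN.
2. Improve oxygenation by cutting at 200 to 250 microns, trimming to about 1.5 mm square and removing all liquid from the top of the membrane.
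3. Check under a dissecting scope that you have both nuclei at mid SCN level, since edge sections give weaker rhythms.
4. Weigh dishes before and after recording to detect leaks. Slight condensation is common, but neurons tolerate evaporation poorly. Confirm 36 to 37 °C, pH near 7.2 and fresh B27.

If adult slices still fade, try pups around a week old, which usually culture much better. For the drug comparison, exclude the first day, record at least three cycles on each side and include vehicle dishes, because a medium change can itself alter the rhythm.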